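What does a zero on a rotating rod mean? I've been reading that many rats with spinal injuries simply don't try to hold on. The task needs willingness as well as ability, so counting refusals as failures understates recovery and shrinks group differences. Any score with a second requirement can conceal the first.

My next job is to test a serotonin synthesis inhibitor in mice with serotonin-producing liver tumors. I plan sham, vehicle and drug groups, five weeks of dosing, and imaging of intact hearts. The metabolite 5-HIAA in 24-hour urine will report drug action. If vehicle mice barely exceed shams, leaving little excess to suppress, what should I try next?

My marker has a second requirement too. Making serotonin is the ability, and sending it through monoamine oxidase is the willingness. Mice may divert the surplus to glucuronidation, though that's unproven. Their 5-HIAA can look ordinary even as the right heart valves remodel, so I might drop a usable drug test.

I can't watch for refusal as I could with a rat, so I need to change analytes. I'll freeze the urine promptly, measure unconjugated serotonin and creatinine in each sample, and analyze ln(serotonin/creatinine). Other labs' results are mixed, so I'll first check that this ratio separates vehicle mice from shams and follows right valve volume. If it does, I'll use it to judge the inhibitor.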